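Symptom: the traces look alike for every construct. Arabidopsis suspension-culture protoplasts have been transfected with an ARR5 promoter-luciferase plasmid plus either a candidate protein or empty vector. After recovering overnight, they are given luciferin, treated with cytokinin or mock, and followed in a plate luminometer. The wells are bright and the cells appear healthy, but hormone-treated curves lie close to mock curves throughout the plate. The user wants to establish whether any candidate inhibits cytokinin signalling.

Scoring these candidates as inactive could discard real inhibitors, because the control has almost no response to inhibit. Two changes matter most.

First, start reading about six hours after transfection. Waiting overnight raises basal light and masks most induction, presumably through luciferase accumulation. Do not rely on longer luciferin equilibration, or on normal transcript induction as reassurance.

Second, co-express the B-type regulator ARR2. Endogenous regulators appear limiting, and cytokinin may add under a tenth to the reporter's integrated light. Expect ARR2 to enlarge the hormone-specific signal roughly seven- to thirtyfold.

1. Work at about 25 °C with four to six replicate transfections. Give about 200,000 protoplasts 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg candidate, equalising total DNA.
2. Include reporter alone, ARR2 without candidate, and candidates without ARR2. Pair ARR2 with wild-type ARR22, which should block induction, and with non-phosphorylatable ARR22, which should not.
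3. At hour six, divide each transfection between two wells, add D-luciferin to 200 µM and read every five minutes.
4. At hour seven, add trans-zeatin to 1 µM or mock, and read until hour seventeen.
5. Take the pretreatment area under the curve (AUC) as basal activity. From later readings, calculate S = AUC(zeatin) − AUC(mock). Inhibition is 1 − S(ARR2 plus candidate)/S(ARR2). Ratios of total light understate it.
6. Confirm protein expression, and normalise to co-transfected GFP if transfection varies.
7. Test hits against constitutively active ARR2 D80E, which should escape inhibitors of the upstream phosphorelay.

These timings rest on one dark-grown culture. Before screening, try starts between six and eight hours and 0.5–2 µg ARR2, choosing the largest S relative to scatter. Recheck for other cells or promoters. The evidence mainly covers strong inhibition, and excess ARR2 might hide weak effects, so titrate ARR22 to confirm that partial inhibition is detectable.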